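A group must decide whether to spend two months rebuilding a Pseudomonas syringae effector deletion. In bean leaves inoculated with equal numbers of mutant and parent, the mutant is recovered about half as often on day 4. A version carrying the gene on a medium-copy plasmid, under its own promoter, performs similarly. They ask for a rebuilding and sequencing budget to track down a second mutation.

Whether rebuilding is needed depends on what those counts measure. A strain's population is N(t) = N(0) × exp(G), where G is its net growth rate accumulated up to harvest. Define CI = (test/parent at harvest) ÷ (test/parent in inoculum). Starting numbers cancel, leaving ln CI = G(test) − G(parent).

A day 4 value thus says nothing about later growth or survival. A plasmid-complemented strain can trail early yet catch up during the plateau, even with the native promoter. Altered dosage or expression might explain this, but that is untested.

Hold the budget and repeat both competitions through rapid growth, early plateau and late plateau. For bean infiltrated at 5 × 10⁴ CFU/ml, start with days 4, 7 and 14, naming the last as primary. Support for these dates is narrow, so verify them with the parent's growth curve.

If the complemented CI then significantly exceeds the mutant's, with a tight interval around 1, while the mutant stays attenuated, there is little reason to rebuild. If rescue remains absent, check plasmid retention and cost first.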